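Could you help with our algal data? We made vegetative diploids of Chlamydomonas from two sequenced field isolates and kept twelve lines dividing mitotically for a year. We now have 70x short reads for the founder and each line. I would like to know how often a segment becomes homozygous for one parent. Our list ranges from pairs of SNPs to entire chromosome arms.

Begin by setting aside every run with fewer than ten SNPs, before joining nearby runs. Even deep sequencing can miscall a few adjacent heterozygous sites together, and such errors can rival rare real events. Count a short run only after independent confirmation.

Ten is borrowed from limited yeast evidence, so calibrate it. In yeast, one checks for 4:0 segregation in complete tetrads. If your diploids cannot provide those, Sanger sequence candidates of various SNP counts alongside the founder. Use the smallest cutoff at and above which none proves still heterozygous.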